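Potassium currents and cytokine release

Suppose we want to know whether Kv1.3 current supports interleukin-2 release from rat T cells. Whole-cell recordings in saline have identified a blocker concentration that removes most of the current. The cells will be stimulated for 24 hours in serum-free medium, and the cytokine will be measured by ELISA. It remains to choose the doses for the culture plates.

Choose doses from block measured in the culture medium itself. A concentration that works in saline can lose much of its effect in medium within minutes, even without serum. The current then keeps flowing, and unchanged cytokine release misleads us.

Prepare a series from the saline dose to several tens of times higher. Make each concentration in fresh saline, in medium held at 37°C for 15 minutes, and in medium kept with T cells for 24 hours. Apply these solutions to voltage-clamped cells expressing Kv1.3, including drug-free medium as a control, and calculate:

Block (%) = 100 × (1 − current with drug / current without drug).

Run the cytokine assay up to a concentration that still blocks strongly after 24 hours, and check whether release follows block. A null counts against the channel only with this verification.

If higher doses are needed, test them on cells that lack Kv1.3 but express related channels. Also use a second blocker, normalize to cell counts, and measure another secreted product.

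Evidence for such losses is narrow and supports no standard multiplier. If the original dose retains its block, keep it.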